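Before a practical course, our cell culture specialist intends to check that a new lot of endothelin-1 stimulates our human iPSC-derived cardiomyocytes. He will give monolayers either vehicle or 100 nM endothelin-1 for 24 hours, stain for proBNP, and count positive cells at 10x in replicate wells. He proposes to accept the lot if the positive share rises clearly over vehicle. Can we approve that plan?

Yes, the count suits his question. It becomes unreliable when someone uses it to rule out test compounds in these cultures. Certain protein kinase C modulators increase NPPA or NPPB around two- to fivefold without detectably adding proBNP-positive cells, so declaring a compound inactive requires qPCR for both transcripts.

His only treatment, however, is 100 nM endothelin-1. That is a strong stimulus, and proBNP staining detects the response to it. A clear rise over vehicle confirms that stimulation worked, which is all he intends to conclude. Extracting RNA would add work that this decision does not need.

He should stain the two groups together, image them with identical settings, and apply one positivity threshold throughout. For each well, he should divide the number of positive cells by the total counted, then compare treated wells with vehicle wells to see whether the increase stands clear of their ordinary scatter.

The plan is approved as written, and he should accept the lot on a clear rise.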